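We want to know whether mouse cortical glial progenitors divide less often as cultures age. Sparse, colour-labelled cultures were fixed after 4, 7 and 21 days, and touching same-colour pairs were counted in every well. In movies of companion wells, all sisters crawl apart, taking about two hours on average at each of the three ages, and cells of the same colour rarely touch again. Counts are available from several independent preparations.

The frequency of touching pairs will serve as a relative index of recent division. Such an index fails when the time sisters spend together changes with age. That happens among astrocytes in intact mouse cortex, where separation slows and about 20% remain in doublets from postnatal day 4 to day 21 despite the near disappearance of proliferation. Here, the movies establish that contact is brief and equally long at every age. Old pairs cannot build up, so the counts can be read in the ordinary way.

For each well, we will calculate 100 × cells in touching pairs / labelled cells counted, using the same contact criterion throughout. Wells will be averaged within each preparation and age, and preparations will be the independent replicates.

Values for days 7 and 21 will be expressed as ratios to day 4 from the same preparation, with confidence intervals. A halving of the paired fraction will be interpreted as roughly a halving of the division rate per cell. No adjustment for persistence is needed.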